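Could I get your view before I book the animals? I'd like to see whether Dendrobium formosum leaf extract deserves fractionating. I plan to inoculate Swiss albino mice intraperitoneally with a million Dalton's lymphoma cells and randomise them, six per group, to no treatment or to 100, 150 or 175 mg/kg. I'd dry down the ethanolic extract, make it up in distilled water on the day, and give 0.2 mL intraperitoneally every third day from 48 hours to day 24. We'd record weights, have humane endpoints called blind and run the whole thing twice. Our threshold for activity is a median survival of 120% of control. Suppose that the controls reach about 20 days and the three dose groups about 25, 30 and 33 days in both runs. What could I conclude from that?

You could conclude that the extract has reproducible, dose-related activity in this model and deserves fractionating. Your medians come to 125%, 150% and 165% of control, so all three doses pass, the lowest narrowly and the other two comfortably.

What gives me a moment's pause is that the controls get no injection, while the treated mice get distilled water straight into the cavity where the tumour grows. Could hypotonic lysis be buying the extra time? It might kill some cells, particularly at the first dose, when there is little fluid there. But 0.2 mL should equilibrate within minutes, and later doses will be diluted into growing ascites. Even killing half the cells buys only one doubling time, roughly a day or two.

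More decisively, every treated group gets the same volume on the same schedule, yet survival climbs from 25 to 33 days as the amount of extract rises. Water can't produce that gradient. Suppose I blamed it for the entire five-day gain at the lowest dose, which seems far too generous. The top dose would still reach 132% of that group's survival, above your threshold.

Six mice per group makes any single median imprecise, but getting the same ordering twice, with randomisation and blind endpoint calls, is convincing enough for a screen. On those numbers I'd go ahead with fractionation, using 150 to 175 mg/kg of crude extract as the benchmark.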